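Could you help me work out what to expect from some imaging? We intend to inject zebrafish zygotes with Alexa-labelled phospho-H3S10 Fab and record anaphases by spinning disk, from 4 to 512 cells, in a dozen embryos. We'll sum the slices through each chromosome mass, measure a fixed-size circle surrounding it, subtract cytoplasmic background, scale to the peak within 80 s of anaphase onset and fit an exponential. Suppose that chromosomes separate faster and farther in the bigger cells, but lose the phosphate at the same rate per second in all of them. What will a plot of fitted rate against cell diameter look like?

The Fab binds reversibly to phosphorylated H3S10, concentrating on mitotic chromosomes and returning to the cytoplasm as the mark is removed. Summing the slices and subtracting background gives a signal roughly proportional to the total Fab bound to each chromosome mass. Scaling to the peak removes differences in brightness from injection dose or imaging depth, so the exponential reports fractional loss per second. As long as the circle follows the chromosomes, their speed and distance travelled do not enter that rate.

Decondensation could look like phosphate loss if it carried labelled chromatin outside the circle or the stack. However, you are summing through the mass with a circle that surrounds it, and spreading the same fluorescence within that volume leaves the total unchanged. Chromosomes also stay fairly compact through anaphase, with most swelling coming as nuclei re-form, when much of the signal has already gone. It is therefore unlikely to create a trend with cell size.

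You should get an essentially flat plot, with fitted rates scattered around one value from the large cells of the 4-cell embryo to the small ones at 512 cells. The normalized curves should overlap when plotted against time. Plotted against chromosome separation, they will stretch out in the bigger cells, because those chromosomes travel farther while losing the same fraction of phosphate.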